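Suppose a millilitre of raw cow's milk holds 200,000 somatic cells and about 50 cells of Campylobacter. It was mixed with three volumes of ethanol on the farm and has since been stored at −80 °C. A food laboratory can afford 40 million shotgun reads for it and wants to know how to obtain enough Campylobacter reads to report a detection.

Reads sample DNA roughly by mass. With target mass T, host mass H and other DNA O, the target share is T/(T + H + O). Each cow cell holds thousands of times more DNA than a Campylobacter cell, so total extraction mostly samples H.

Now lyse host cells selectively and digest the exposed DNA, leaving fractions t, h and o. The share becomes tT/(tT + hH + oO). While host DNA dominates, the gain is about t/h.

Ethanol damage may lower t, but enrichment requires only that t exceed h. Hypothetically, keeping a fifth of the target and a hundredth of the host still gives twentyfold enrichment, provided enough DNA remains for a library.

Therefore, start with depletion. Spin 4 mL at 16,000 × g, drain thoroughly, resuspend in 200 µL of PBS, and complete HostZERO depletion before bead beating.

Because t is unknown here, compare depleted and undepleted portions of milk spiked before preservation. Proceed if target reads per million rise well clear of unspiked milk, and multiply that rate by 40 to predict your count. Reagent DNA also gains share as H falls, so sequence kit blanks before believing a rise in Pseudomonadaceae.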